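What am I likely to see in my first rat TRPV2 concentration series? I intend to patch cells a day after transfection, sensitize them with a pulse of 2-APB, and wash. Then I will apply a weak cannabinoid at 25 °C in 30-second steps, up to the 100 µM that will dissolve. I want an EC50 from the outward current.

You are relying on a pretreatment to make brief exposures sufficient. But how much a system responds and how soon it finishes are separate properties, and sampling too soon understates even a strong response.

Here, even heat sensitization can leave cannabinoid currents rising after minutes at 25 °C, and we don't know why. Nor is 2-APB an established substitute for heat. I would expect currents, possibly small ones, that are still growing at each switch, giving low readings and a misleading EC50.

Use heat priming to gain size and warm recording to reach steady state. With no agonist present, hold at −70 mV and ramp once to about 60 °C, looking for steep activation near 55 °C. Then stay at a subthreshold 42 °C, record a baseline for subtraction, and let 10, 30, 60 and 100 µM each reach a plateau. Change coverslips after every cell.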